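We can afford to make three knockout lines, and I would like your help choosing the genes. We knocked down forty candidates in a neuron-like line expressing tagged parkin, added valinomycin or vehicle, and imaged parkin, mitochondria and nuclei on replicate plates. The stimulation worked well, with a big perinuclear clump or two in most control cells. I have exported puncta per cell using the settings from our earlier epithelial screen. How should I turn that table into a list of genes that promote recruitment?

The big clump or two in your controls is what matters most here. Knockdowns are usually partial, and a clump with half its parkin can still register as one punctum. Your table could show a clear valinomycin response while burying the genes you want.

Go back to the stored images before ranking. Verify that the epithelial settings do not discard oversized objects. For each cell, export the combined area of all puncta, plus their mean brightness divided by the mean brightness of the cytoplasm outside them. Keep empty cells as zeros for area, omit them from the ratio, and state their proportion.

Fix those two as your primary scores now. Support for them comes from few cell lines, so see whether a weaker valinomycin dose gives intermediate readings in yours.

Then rank genes by how consistently both scores drop relative to each plate's non-targeting wells. Set aside knockdowns that cause cell loss or merely disperse mitochondria, and image the finalists at a later time to identify simple delays before ordering knockouts.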